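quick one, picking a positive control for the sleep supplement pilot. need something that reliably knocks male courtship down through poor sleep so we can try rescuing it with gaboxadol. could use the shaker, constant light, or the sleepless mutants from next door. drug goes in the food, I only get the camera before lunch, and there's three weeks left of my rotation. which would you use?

I'd use the shaker. It works on your own wild type and suits a morning camera slot. Constant light disrupts the clock, and sleepless mutants have motor and excitability defects that gaboxadol might never rescue.

Take males about five days old and shake them for five seconds at random within every 20, for the 16 hours ending at lights-on. Keep the full 16, since shaking only through the 12-hour night can leave morning courtship near normal and give you nothing to rescue. Film within 30 minutes, for ten minutes per pair. The courtship drop depends on the protocol, so spend week one confirming it with about 20 shaken and 20 rested males. If it's weak, extend to 24 hours.

Then cross shaken or rested with drug or vehicle, at about 25 to 30 males per group, using week two for the experiment and week three to repeat it. The usual gaboxadol dose is 0.1 mg/mL, mixed into cooled food.

The catch is that shaking can override the drug, while drug left in the fly can sedate it during the assay. I'd end shaking at lights-on, give drug or vehicle for two hours, then allow an hour on plain food and film before lunch. Check in week one that the deficit survives that delay, and add blue dye to confirm feeding. If it fades, feed the drug during the shaking instead. Reduced courtship in rested, drugged males means you need a lower dose or longer washout.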